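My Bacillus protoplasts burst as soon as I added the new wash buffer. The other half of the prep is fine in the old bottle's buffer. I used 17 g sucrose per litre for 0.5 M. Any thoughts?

Your sucrose is ten times too dilute. At 342.3 g/mol, 0.5 M takes 171 g per litre, so 17 g gives only about 0.05 M. The protoplasts took up water and burst, which is why the half in the old buffer is fine.

Remake it with 171 g of sucrose, dissolving it in about 700 mL before bringing it to one litre, because that much sugar adds considerable volume. If this is standard SMM, it also needs 20 mM maleate and 20 mM magnesium chloride at pH 6.5. Check those weights too, in case the decimal slip carried over. Filter sterilize it or autoclave briefly, avoiding browning.

The burst half can't be rescued, so keep the good half in the old buffer for now. Before committing it, dilute a few microlitres tenfold into the new batch and check by phase contrast after five to ten minutes. If you see intact spheres in similar numbers to the same dilution in old buffer, carry on with the wash.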